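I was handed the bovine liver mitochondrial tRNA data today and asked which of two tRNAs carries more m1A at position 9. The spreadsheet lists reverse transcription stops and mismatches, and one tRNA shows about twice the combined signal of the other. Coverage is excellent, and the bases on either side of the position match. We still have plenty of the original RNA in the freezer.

My instinct is to pick the stronger signal, but I only see molecules that disturbed the enzyme. Correctly copied m1A is invisible, and matching neighbours don't guarantee equal invisible shares. The quieter tRNA might even carry more. Short synthetic copies might behave differently from either tRNA, so they won't decide it.

I'll withhold any ranking, purify both tRNAs from our stock and isolate position 9 fragments that exclude other m1A sites. Nucleoside LC-MS with an isotope-labelled standard gives occupancy as m1A/A times the fragment's adenosine count. The evidence I know is limited to rRNA, so I'll check detection here by dividing each signal by its occupancy.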